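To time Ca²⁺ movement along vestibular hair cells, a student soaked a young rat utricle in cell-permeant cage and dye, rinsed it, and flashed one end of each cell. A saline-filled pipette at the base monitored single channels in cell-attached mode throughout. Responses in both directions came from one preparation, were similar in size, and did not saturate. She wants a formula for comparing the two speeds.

The usual approach reads speed directly from arrival times, which can mislead when a whole-cell pipette washes out buffers and supplies fresh chelator, probably creating a sink. Her pipette remained cell-attached, however, so the unbroken membrane prevented that exchange. The ordinary calculation applies.

A signal moving at average speed v reaches distance x at t = t₀ + x/v, giving x = v(t − t₀). She should find the half-rise time of baseline-normalized fluorescence at each position, fit distance against those times, and compare the slopes for the two directions using her existing recordings.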